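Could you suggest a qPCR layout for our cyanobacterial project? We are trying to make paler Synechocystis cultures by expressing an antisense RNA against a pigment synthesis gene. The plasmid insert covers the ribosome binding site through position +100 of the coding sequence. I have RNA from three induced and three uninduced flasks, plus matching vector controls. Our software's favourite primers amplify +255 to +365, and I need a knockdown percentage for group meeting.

Make your main amplicon run from inside the antisense target to beyond it, with a forward primer near +20 and a reverse near +180. The antisense cannot amplify exponentially with this pair, whereas two primers inside the target would pick up both it and its plasmid.

Your software's pair could report no knockdown even if the construct works well. A message cut where the antisense binds may leave its downstream portion almost as abundant as before. Support for this is thin and differs among labs, so run both pairs to learn what Synechocystis does.

Treat the RNA with DNase and reverse-transcribe with random primers. For each pair, subtract the reference Ct from the target Ct, then subtract the uninduced difference from the induced difference to get ΔΔCt. Percentage knockdown is 100 × (1 − 2^(−ΔΔCt)). Show the two percentages side by side without averaging.

Before presenting, verify that the main pair gives essentially nothing from chromosome-free plasmid and is unaffected by inducer in your vector controls.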